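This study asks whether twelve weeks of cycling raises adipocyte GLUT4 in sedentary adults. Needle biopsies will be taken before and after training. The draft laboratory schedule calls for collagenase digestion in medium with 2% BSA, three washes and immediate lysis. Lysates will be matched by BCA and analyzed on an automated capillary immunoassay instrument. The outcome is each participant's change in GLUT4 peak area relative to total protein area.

**1. Amend the isolation.** BSA will be omitted from all solutions, starting with the digest. Washing does not dependably remove it, and adipocytes supply little protein of their own. Capillary total protein detection counts albumin just as BCA does. If albumin forms a fraction f of measured protein, cellular load equals nominal load × (1 − f). Carryover that differs between visits could therefore imitate or conceal a training effect. Antibody binding to albumin could also add a peak near GLUT4.

**2. Pilot the change.** Evidence that yield is preserved is limited. We will divide a pilot biopsy, isolate with and without BSA, compare cell yields and locate albumin with an anti-BSA antibody. Peaks that track albumin will not be accepted as GLUT4.

**3. Digest.** The buffer will contain 127 mM NaCl, 12.3 mM sodium phosphate, 5.07 mM KCl, 1.36 mM CaCl₂, 1.27 mM MgSO₄, 5 mM glucose and 50 µg/mL gentamicin at pH 7.4, plus 0.05% collagenase I. Minced tissue will be shaken for 45–60 minutes at 37°C and passed through 250 µm nylon.

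**4. Wash and lyse.** Floating cells will receive three washes in DPBS with the same glucose and gentamicin concentrations. Two parts cells will be combined with one part 1% SDS containing protease inhibitors. After 10 minutes at 14,000 × g, the aqueous phase will be collected without lipid and assayed by BCA.

**5. Establish linearity.** Across an eightfold dilution range suited to the instrument, each capillary's share of summed signal will be divided by its share of summed load. We will work where ratios are near 1 for both readouts.

**6. Analyze.** Each participant's samples will share a run. GLUT4 area will be divided by total protein area, and we will report the mean paired change with its confidence interval.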